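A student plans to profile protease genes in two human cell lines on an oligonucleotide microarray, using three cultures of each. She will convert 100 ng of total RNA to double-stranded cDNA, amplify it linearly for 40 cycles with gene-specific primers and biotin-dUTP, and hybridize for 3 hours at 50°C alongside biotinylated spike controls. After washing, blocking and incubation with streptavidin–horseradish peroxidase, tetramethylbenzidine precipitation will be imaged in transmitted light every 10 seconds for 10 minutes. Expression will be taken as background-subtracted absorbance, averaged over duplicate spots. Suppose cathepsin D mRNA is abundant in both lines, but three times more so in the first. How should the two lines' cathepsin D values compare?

It helps to follow a cathepsin D molecule through to the image. Linear amplification copies it at most once per cycle, so the threefold difference should largely survive. Its labelled copies then have three hours to find a small spot of probe. An abundant target could begin to fill those sites, although that depends on probe density and may be modest here.

The larger risk comes during development. Each bound copy carries several biotins and recruits peroxidase, so a cathepsin D spot is densely coated with enzyme. In the first seconds, precipitate forms roughly in proportion to that enzyme. Over the following minutes, the deposit buries the enzyme, local substrate runs short and the spot darkens towards a ceiling. The first line's spot stalls early while the second's catches up. Preserving the ratio would require the stronger spot to stay linear throughout, which is unlikely for an abundant transcript in a ten-minute development. Subtracting background and averaging duplicates cannot undo this.

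I would therefore expect late absorbance values to be high and similar in both lines, with the first ahead by much less than threefold and possibly indistinguishable. She should use the time series to compare initial slopes, or the same early frame while both spots are still rising linearly, normalized to unsaturated spike controls. A dilution series of the labelled target would show whether hybridization also saturates. If the early response isn't proportional to input, she should load less and confirm the ratio by RT-qPCR.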